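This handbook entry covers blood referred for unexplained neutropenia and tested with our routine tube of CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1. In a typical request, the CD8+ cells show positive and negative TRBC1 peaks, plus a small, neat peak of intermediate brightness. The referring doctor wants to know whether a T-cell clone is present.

1. Report the intermediate subset as indeterminate, because TRBC1-only staining commonly creates dim artefacts, even in benign blood. It does not justify "clone of uncertain significance".
2. Exclude γδ cells and regate using other markers, because selecting on TRBC1 guarantees uniform TRBC1 staining.
3. Restain with TRBC1 and TRBC2 together, acquiring at least 200 gated events, so both isoforms are measured directly.
4. Call restriction when TRBC2/TRBC1 is below 0.18 or above 5.7, because one isoform then exceeds 85%.
5. Without TRBC2, consider Vβ or TCR rearrangement testing, because a clone remains possible.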